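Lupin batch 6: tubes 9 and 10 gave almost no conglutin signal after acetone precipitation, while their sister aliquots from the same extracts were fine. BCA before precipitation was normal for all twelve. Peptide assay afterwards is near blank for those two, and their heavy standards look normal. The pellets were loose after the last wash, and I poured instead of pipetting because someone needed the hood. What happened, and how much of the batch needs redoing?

You almost certainly poured off the pellets in tubes 9 and 10. Normal BCA results and good sister aliquots clear the extraction, while the blank peptide assay shows that the material went missing afterwards. Assuming the heavy standards went in after precipitation, their normal signals clear the LC-MS too.

Only those two need replacing. If the sister aliquots give you enough replication, use them and record 9 and 10 as preparation failures. Otherwise, repeat both from retained extract, with one successful extract alongside to link the preparations.

Before accepting the other ten, compare their peptide yields with protein input, since pouring can also remove part of a pellet. Repeat any with unusually low recovery or light-to-heavy ratios outside your usual duplicate tolerance. Standards added afterwards cannot correct that loss.

For the repeat:

- Add four volumes of acetone at -20 °C and leave for at least an hour.
- Spin at about 16,000 g for 10 minutes at 4 °C, with the hinges outward so you know where the pellet is.
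- Spin again after every wash and pipette off promptly, leaving a little liquid behind.
- Air-dry for only a few minutes, since overdried pellets redissolve poorly.

Keep the supernatants and washes until the peptide assay is back, so you can recover a stray pellet with another spin.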